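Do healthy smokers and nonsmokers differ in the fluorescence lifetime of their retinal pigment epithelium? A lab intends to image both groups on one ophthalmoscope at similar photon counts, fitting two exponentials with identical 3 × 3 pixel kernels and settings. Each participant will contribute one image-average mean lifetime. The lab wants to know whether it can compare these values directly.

Photon delays form histograms, and fitting them yields an image average M = T + b + e, where T is the tissue's lifetime, b is analysis bias and e is noise. Subtracting groups gives ΔM = ΔT + Δb + Δe.

If one group were fitted per cell, it would read longer through Δb alone. That offset differs among laboratories and would need checking by fitting the same recordings both ways. Here, kernels, settings and counts match, so no offset between methods enters ΔM. Keep the pixel analysis and compare the participants' averages with an ordinary two-sample test.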